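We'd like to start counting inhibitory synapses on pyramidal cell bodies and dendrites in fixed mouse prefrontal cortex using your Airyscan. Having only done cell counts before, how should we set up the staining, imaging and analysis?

I'd stain for VGAT and the GABA-A receptor γ2 subunit and count a synapse wherever the two meet on a labeled pyramidal cell. Gephyrin is the customary marker and is reasonable for dendrites, but it can miss more synapses on cell bodies. Dendrites need a sparse fill, such as Thy1-YFP or a GFP AAV. For unlabeled tissue, NeuN plus MAP2 gives you somata and proximal trunks.

Postsynaptic proteins are easily overfixed, so perfuse with 4% PFA, postfix for only 1 to 2 hours and cut 40 µm sections. Block in 10% goat serum with 0.3% Triton, then incubate with rabbit anti-γ2 (start at 1:500) and guinea pig anti-VGAT (1:1,000) for 48 hours at 4°C. Use Alexa 568 for γ2 and 647 for VGAT. Brains already fixed for longer may need citrate retrieval.

Image with the 63x/1.4 oil objective and #1.5 coverslips, at roughly 40 nm pixels and 0.15 µm steps. Keep acquisition and Airyscan processing settings constant, and stay where staining is even, often 2 to 10 µm deep.

Detect puncta in 3D with Imaris or Fiji, keeping γ2 at the cell's edge with VGAT within about 0.15 µm, edge to edge. Report both total VGAT contacts and receptor-confirmed ones, per µm² of soma and per µm of dendrite. Aim for ten cells from one layer in each of six mice per group, scored blind, with the mouse as your replicate.

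Pilot one brain first, checking against hand counts and rotating the VGAT channel 90° to estimate chance pairings. Marker coverage in prefrontal cortex is uncertain, so compare γ2 with gephyrin (mAb7a, 1:500, anti-mouse IgG1 secondary) on neighboring sections, noting how many contacts each leaves unpaired in each compartment.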